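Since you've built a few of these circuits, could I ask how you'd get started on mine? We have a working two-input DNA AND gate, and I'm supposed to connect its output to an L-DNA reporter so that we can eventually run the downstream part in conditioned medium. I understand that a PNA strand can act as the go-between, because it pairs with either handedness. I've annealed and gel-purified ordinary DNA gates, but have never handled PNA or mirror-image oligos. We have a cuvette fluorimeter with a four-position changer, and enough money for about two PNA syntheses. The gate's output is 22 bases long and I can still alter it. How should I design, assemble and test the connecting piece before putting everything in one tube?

I'd make the connector a PNA strand annealed to a shorter L-DNA strand, leaving a PNA toehold exposed. Your D-DNA output binds that toehold and displaces the L-DNA, which then opens the reporter.

Try a 10-base toehold and a 12-base duplex, which together match your 22-base output, with the PNA's N terminus facing the output's 3′ end. The six bases that suffice in DNA gates would be slow here, probably because branch migration must break strong PNA–DNA pairs, and displacing L-DNA is slower still. The rate keeps rising out to ten toehold bases, whereas duplex length matters little provided it stays stable at 37°C. Keep the standard achiral backbone, since gamma modifications favour one handedness. Adjust your output so the PNA has under about 60% purines, no G runs and little self-complementarity. Ensure that the toehold's partner is hidden in the unfired AND gate, and that the L-DNA segment which initiates reporter opening is covered by PNA. Order one HPLC-purified PNA with a solubilising linker or terminal lysine, saving the second synthesis for redesign.

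Because that PNA pairs with either handedness, debug with a cheap D-DNA incumbent and reporter before buying the L versions. Even then, expect minutes to tens of minutes, depending on sequence. L-DNA handles just like ordinary DNA. Warm the PNA to 60°C before quantifying it, and use low-binding tubes. Anneal at about 5 µM with a slight excess of DNA, cooling from 90°C over an hour, then purify by native PAGE. Free DNA triggers the reporter, while free PNA soaks up input.

First check the reporter with its L-DNA trigger directly. Then, at 37°C in your gate buffer, use 100 nM connector and 150 nM reporter in four cuvettes containing no input, 200 nM synthetic output, scrambled input, and 100 nM direct trigger as the full signal. Allow several hours for the L version, and judge completion against that full signal, since a slow trace can look finished. An immediate background jump suggests free L-DNA, so repurify. Slow triggering calls for more input and a check for hairpins in the output. A still longer toehold may help, but the gain beyond ten bases is uncertain.

Next, add the AND gate and run all four input combinations. Try conditioned medium last, beginning with connector and reporter alone, because the D-DNA gate and its output remain vulnerable to nucleases.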